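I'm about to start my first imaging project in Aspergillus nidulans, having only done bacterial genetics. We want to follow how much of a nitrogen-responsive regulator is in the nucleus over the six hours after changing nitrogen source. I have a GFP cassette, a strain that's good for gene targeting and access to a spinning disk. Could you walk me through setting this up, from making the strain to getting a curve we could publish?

Tag the native gene and follow nuclear intensity against a red histone marker.

- Use fusion PCR to add a C-terminal linker, GFP and selectable marker with 1 kb flanks. Transform protoplasts, streak to purity and verify by PCR and western.
- Confirm wild-type growth on several nitrogen sources, tagging the N terminus if that fails. Cross in histone H1-mRFP.
- Germinate conidia in glass-bottom chambers for about 16 hours at 25°C in supplemented minimal medium with 10 mM ammonium.
- Take baseline stacks, then wash three times with prewarmed new medium. Image gently every 2 minutes for half an hour, then every 15. Include mock-shift and untagged controls.
- Segment on red and plot background-subtracted nuclear GFP and the nuclear-to-cytoplasmic ratio, averaging about 20 germlings in each of three independent experiments.
- Run time-matched anti-GFP westerns, since GFP can outlast its partner and might stay nuclear. If free GFP (27 kDa) accumulates, quantify the full-length band in nuclear fractions instead.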